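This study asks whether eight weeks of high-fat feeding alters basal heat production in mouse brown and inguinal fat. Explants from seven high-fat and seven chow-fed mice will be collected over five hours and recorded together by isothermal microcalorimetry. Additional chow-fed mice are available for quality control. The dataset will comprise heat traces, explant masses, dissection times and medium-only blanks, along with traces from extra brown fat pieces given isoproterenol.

**Eligible samples.** The primary analysis will include only explants placed immediately in 37 °C DMEM (high glucose, stabilized glutamine, HEPES and 1% bovine serum albumin) and held there for six hours or less. Diets will alternate during dissection. Customary storage on ice is excluded because it lowers basal output in both depots. In brown fat, the loss can approach half despite preservation buffer and rewarming.

**Outcome.** Vials will have equal combined volumes. Heat will be integrated over one window, beginning after about 45 minutes and closing before cumulative curves flatten. Blank heat will be subtracted and the remainder divided by mass. Diets will be compared within each depot, with the mouse as the unit.

**Quality control.** Evidence for warm holding is sparse enough to leave modest losses possible. Some additional mice will therefore be dissected first and others just before loading. We will report each depot's early-to-late ratio of basal heat per gram with a 95% confidence interval, treating a wide interval as inconclusive. Isoproterenol responses will not count as evidence of preservation, because stimulated output can remain normal after basal output has fallen.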